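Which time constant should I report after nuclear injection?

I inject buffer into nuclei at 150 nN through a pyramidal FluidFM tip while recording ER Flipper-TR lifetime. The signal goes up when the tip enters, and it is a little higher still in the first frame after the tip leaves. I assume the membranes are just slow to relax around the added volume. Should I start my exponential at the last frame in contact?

No. Slow relaxation would give a plateau or a gradual fall, so it cannot explain an increase. Withdrawing a pyramid probably stresses the envelope and ER a second time. This also happens without injection, so added volume need not be responsible. Membrane dragging on the tip is one untested explanation.

For each cell, subtract the last lifetime in contact from the first after retraction, treating envelope, ER and contact site separately. Report that as a withdrawal response, alongside indented minus baseline lifetime. Keep hold time and retraction speed fixed, and add an image at about five minutes. Check that the rise exceeds both drift in untouched cells and creep in cells left indented equally long, remembering that Flipper senses lipid packing and cannot prove a mechanical cause.

To study recovery, switch to a sharpened cylinder (1 µm aperture, 50° bevel). It avoids the extra rise and loads the cell more locally, which can also expose actin drug effects that pyramids hide. The evidence is narrow, so pilot both shapes at similar stiffness.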